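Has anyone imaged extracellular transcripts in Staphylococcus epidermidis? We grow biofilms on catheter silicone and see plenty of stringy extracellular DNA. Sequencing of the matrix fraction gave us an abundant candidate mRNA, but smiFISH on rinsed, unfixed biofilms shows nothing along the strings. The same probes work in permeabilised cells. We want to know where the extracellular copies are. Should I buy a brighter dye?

A brighter dye will help little if the probes cannot bind. The DNA strings may be covering the RNA, as happens in Pseudomonas aeruginosa matrix, where trimming the DNA with DNase I makes transcripts accessible. Whether that carries over to staphylococci is uncertain, but a dose series will let you check.

Prepare RNase-free DNase I at 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris, pH 7.5, with 25 mM MgCl2 plus CaCl2. Put one unfixed silicone piece in each, and another in buffer alone, for half an hour at 37°C. Rinse with nuclease-free water and continue with your equilibration, hybridisation and DNA stain.

Look for probe fluorescence appearing while the strings are still continuous, and use the least enzyme that achieves it. Digesting them completely would lose the very location you want to see. The buffer-only piece shows how they should look.

Scrambled, sense and FLAP-only controls must undergo matching digestion to be meaningful. Any signal represents only the RNA you have exposed, so compare identically treated pieces.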